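Dear student,

Keeping zebrafish larvae in flavopiridol is meant to reveal what happens when a particular kinase is blocked. Over days, however, its activity can return despite daily dosing, possibly because the larvae make more of it. A late sample then describes an animal that has adjusted, as can happen under many sustained challenges.

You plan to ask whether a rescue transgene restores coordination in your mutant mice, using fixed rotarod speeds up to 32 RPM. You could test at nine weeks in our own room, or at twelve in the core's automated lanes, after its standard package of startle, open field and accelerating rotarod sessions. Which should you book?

The later slot measures a response after repeated exposure, when it may have waned. The core's rod sessions are your days in drug, though mice probably adjust by learning, which you can't wash out. Even with identical practice on a different protocol, mice that remain impaired may match wild types at every speed, and you could credit the transgene with a complete rescue.

Book nine weeks, and test wild types, mutants and rescued mutants before any other rod session. If you must wait, keep naive littermates back, or add two trials on a rapidly reversing rod at twelve weeks. Report any match among experienced mice as exactly that, adding that practice may have hidden a remaining deficit.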